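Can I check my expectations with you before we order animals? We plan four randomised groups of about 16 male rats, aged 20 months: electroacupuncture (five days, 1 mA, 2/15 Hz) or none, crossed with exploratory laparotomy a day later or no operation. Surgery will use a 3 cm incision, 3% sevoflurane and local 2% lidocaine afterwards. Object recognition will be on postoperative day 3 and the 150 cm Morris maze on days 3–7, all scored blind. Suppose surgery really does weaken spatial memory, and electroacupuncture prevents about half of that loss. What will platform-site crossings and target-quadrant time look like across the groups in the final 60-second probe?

You would expect both unoperated groups to score highest and similarly, surgery alone lowest (nearer the chance quadrant time of 15 seconds), and surgery plus electroacupuncture about halfway between.

Sore or sluggish rats could cross the platform site less often despite remembering it. However, the probe comes about a week after a modest laparotomy, when sevoflurane has long cleared and swimming has usually recovered. Quadrant time also depends little on speed, which your tracking will record anyway.

The expected ordering should therefore hold on both measures and reflect memory. Quadrant time will show it more clearly, since crossings are small, noisy counts, although the partial rescue may miss significance with 16 per group.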